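A dose conversion is meant to turn an antifungal peptide's potency in buffer into a usable dose in growth medium. A tenfold increase may suit one peptide, yet halt growth entirely with a close relative, probably in part because the relative tolerates salt better.

A sequencing calibration is meant to turn copying errors into amounts of the RNA mark m1A. However, the enzyme passes some sites cleanly more often than others, possibly owing to folding, so a borrowed calibration can read low. Each conversion treats a trait of its original subject as universal.

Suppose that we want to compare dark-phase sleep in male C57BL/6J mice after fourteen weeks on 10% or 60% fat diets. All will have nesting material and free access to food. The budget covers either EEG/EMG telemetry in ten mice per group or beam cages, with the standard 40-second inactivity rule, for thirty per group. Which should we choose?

The larger design extends a conversion beyond the class it was fitted to, where estimates tend to stay too close to the familiar values. The lean mouse is the reference peptide or RNA site, and the obese mouse is the relative assumed to behave alike. Thirty animals per group could thus yield a precise but false null.

Choose telemetry. Beam scoring can abolish the excess sleep that EEG finds in obese mice, roughly one to two hours a day. The reason is unsettled, and unlike an RNA site's signal, the score has no established correction. Substituting 20, 30 or 50 seconds also fails, and diet can move sleep without moving activity in step. Confirm that implanted mice gain weight normally, and present any beam counts as locomotor activity.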